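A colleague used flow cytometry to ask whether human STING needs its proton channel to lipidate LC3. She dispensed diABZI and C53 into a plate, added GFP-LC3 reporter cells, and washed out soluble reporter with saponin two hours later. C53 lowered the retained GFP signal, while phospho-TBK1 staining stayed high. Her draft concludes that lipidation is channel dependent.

STING can activate TBK1 even when stranded before the Golgi, which is where C53 leaves it if present from the start. Failed transport could therefore produce these same cytometry profiles.

She should stain STING and Golgin97 at half-hour intervals after agonist alone, then repeat the plate, dispensing C53 at peak overlap, before LC3 puncta emerge. Matching confocal samples must show STING passing through the Golgi and onward. Not every lab sees the stranding, so she should also examine cells dosed her original way.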